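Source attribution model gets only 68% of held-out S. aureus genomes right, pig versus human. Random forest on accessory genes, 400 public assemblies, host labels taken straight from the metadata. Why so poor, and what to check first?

My best bet is the labels. The host field tells you where an isolate was sampled, and many human isolates, especially CC398 and CC9 from farmers, vets and abattoir workers, are pig strains carried by people. Their accessory genes look porcine, so no model can separate them reliably.

Check this first by tabulating cross-validated errors by host and clonal complex, alongside scn and tet(M). If the errors are mostly human CC398 lacking scn and carrying tet(M), you probably have your answer. Read the BioSample records and papers for those studies, then treat livestock-exposed people as a separate group. Use exposure information for that, since relabelling by genes or predictions makes the test circular.

If errors instead follow BioProject or assembly quality, suspect the gene matrix. Drop contaminated or fragmented assemblies (over about 200 contigs, or outside roughly 2.6 to 3.1 Mb), reannotate everything the same way, and rebuild with Panaroo. Confirm that scn, chp and sak survived your filtering.

If errors fall mainly in the smaller class or rare lineages, the problem is sampling. Use class weights, thin out near-identical genomes and add pig and human isolates from the same lineages and countries. Compare your 68% with always guessing the commoner host, too. With 80 test genomes it would be uncertain by about ten points either way, so use five-fold cross-validation grouped by study and report balanced accuracy.

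A useful benchmark is logistic regression on just clonal complex, scn and tet(M). If that beats the forest, look for noisy features or misaligned rows between labels and matrix. If both stay poor after cleaning, predict livestock-adapted versus human-adapted lineage, defined from a core genome tree, and allow an uncertain call. I wouldn't spend time tuning the forest yet.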